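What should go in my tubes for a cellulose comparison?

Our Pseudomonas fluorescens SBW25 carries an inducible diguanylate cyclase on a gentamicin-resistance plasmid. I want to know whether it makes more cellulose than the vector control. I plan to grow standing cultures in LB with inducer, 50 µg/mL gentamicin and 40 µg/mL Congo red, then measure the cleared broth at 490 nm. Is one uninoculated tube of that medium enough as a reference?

Best answer: Change the medium first by taking gentamicin out of every assay tube, including the reference. It can precipitate Congo red, and your reading cannot separate precipitated dye from dye held by cellulose. An uninoculated tube won't reliably cancel this, because precipitation may differ when cells are present. The loss hasn't been quantified, but your recipe has enough antibiotic charge to pair with all the dye in principle.

Grow selective overnights, then pellet and resuspend them in antibiotic-free LB. Inoculate LB plus dye and inducer at OD600 0.05. Include uninoculated medium (C) and each strain without dye (B).

Let everything stand together, break up the mats, centrifuge at 14,000 × g for five minutes, and read against LB. For a sample reading S, percent bound is 100 × [1 − (S − B)/C]. Adjust for biomass if growth is unequal.

Also incubate and spin sterile dye medium with and without your inducer to confirm that the dye stays dissolved. Finally, plate dispersed endpoint cultures with and without gentamicin. If many cells have lost the plasmid, shorten the incubation.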